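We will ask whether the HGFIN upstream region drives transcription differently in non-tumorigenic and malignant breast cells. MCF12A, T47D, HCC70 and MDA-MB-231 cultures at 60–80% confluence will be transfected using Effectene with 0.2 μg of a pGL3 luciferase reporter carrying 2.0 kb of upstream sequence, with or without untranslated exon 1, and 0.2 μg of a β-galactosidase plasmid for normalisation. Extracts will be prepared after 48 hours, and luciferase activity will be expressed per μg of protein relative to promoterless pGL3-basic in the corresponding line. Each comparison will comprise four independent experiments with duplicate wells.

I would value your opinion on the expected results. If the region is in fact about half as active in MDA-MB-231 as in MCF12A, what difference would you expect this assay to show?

Let's follow a cell from the moment we add the complexes. Over several hours it takes up lipid and DNA, some plasmid reaches the nucleus, and it begins making luciferase and β-galactosidase. Luciferase turns over within hours, so at harvest we mostly see transcription from the latter part of the second day.

Our first worry is that MDA-MB-231 might take up less DNA. Twofold differences between lines are quite plausible and would matter if we compared raw light. But we divide by pGL3-basic delivered to the same line. If uptake is threefold lower, both signals fall threefold and the ratio stays put. The β-galactosidase corrects variation between wells, and differences in its own promoter's strength between lines also cancel in that ratio.

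Next we should ask whether the denominator behaves. The promoterless plasmid gives a little cryptic transcription, which can vary between lines. To erase our effect, that background would need to be half as active per plasmid in MDA-MB-231 too. Nothing here points to that, so it is a limit on precision, provided the basic signal sits clearly above the instrument blank.

Finally, our cell keeps dividing while we wait. Starting at 60–80% confluence, it may be crowded by 48 hours, and MCF12A may slow more than the malignant lines. However, it stays in culture until lysis, and general changes in expression affect the reference wells too. We would need a sizeable response specific to this upstream region, and we have no particular reason to expect one under these routine conditions.

We should therefore see about half the normalised activity in MDA-MB-231 that we see in MCF12A, comparing the same construct. For illustration, 20-fold over pGL3-basic in MCF12A would correspond to about 10-fold in MDA-MB-231. The premise does not predict the other two lines or the effect of exon 1.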